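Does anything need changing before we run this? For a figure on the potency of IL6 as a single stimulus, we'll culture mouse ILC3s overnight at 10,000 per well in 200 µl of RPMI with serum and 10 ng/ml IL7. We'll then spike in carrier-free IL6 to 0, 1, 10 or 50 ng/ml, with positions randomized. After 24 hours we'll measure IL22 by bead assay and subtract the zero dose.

Because you're spiking into an existing culture, whatever sustains the cells overnight is still acting during the test. Keeping it equal across wells doesn't make its effect equal across wells. It may contribute nothing at zero dose and a great deal once there is a response to amplify.

IL7 is known to behave like that in one mouse T lymphoma line, where it scarcely induces IL22 but synergizes with a weak IL6 dose. Should your ILC3s share the trait, the middle of your curve will be lifted and IL6 will seem too potent, even with a spotless zero. Only a measurement in your cells can give the size of that error.

I would therefore add a second curve, since subtracting the zero leaves any synergy in place. After the overnight rest, wash thoroughly and replate in IL7-free medium. Run your four doses with and without 10 ng/ml IL7, plus 10 ng/ml IL23 controls for each curve. That makes 40 wells in quadruplicate. Plot both curves above their own zeros, and take the single-stimulus result from the IL7-free one, noting that washing may not erase earlier priming.

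Count viable cells at harvest and plot IL22 per live cell too, because poor survival could also separate the curves. If the IL7-free cells decline or stop answering IL23, shorten the incubation, or keep the minimum IL7 that preserves them and state in the legend that the response is conditional on it.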